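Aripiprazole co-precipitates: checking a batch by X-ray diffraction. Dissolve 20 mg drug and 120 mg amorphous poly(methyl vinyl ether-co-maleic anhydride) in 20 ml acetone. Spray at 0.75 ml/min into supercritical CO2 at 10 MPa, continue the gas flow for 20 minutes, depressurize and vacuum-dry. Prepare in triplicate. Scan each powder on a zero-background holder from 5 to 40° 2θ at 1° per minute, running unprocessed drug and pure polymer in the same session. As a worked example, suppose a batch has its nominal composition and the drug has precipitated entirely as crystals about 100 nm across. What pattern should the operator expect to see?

Expect small but distinct aripiprazole Bragg peaks on top of the polymer's broad amorphous halo. They will be much weaker than those of the unprocessed drug and perhaps slightly wider.

The drug makes up 20 mg of the 140 mg of solids, or about 14% by weight. Most of the scattering therefore comes from the polymer, and the drug reflections should have very roughly one seventh of the area they would have in a pure sample of the same crystal form. This loading is comfortably above the few percent normally detectable with a slow scan on a zero-background holder.

Could crystals this small give peaks broad enough to disappear into the halo? With copper Kα radiation, the Scherrer equation gives an added width near 20° 2θ of roughly 0.9 × 0.154 nm divided by 100 nm, which is 0.0014 radians, or 0.08°. That is comparable to the instrument's own line width, whereas the halo spans several degrees. The crystallites would have to be around ten times smaller before broadening seriously obscured them, so size will not hide the peaks here.

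Use the pure polymer scan to identify the halo, then compare the remaining reflections with the unprocessed drug, particularly between about 10 and 25° 2θ. Their positions will match if the same crystal form has precipitated, while another polymorph will give its own set of sharp lines. In either case, this batch will read as containing crystalline drug.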